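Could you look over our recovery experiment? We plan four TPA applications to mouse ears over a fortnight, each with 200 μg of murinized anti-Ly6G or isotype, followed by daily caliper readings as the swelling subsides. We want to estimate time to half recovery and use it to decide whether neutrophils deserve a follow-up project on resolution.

Before fitting recovery curves, establish which cells differ between your groups. Your antibody leaves TPA-treated mice with almost no neutrophils and with more blood monocytes. Whether those monocytes influence recovery is an open question. Epidermal thickening is unaffected by the antibody, but the decline of whole-ear swelling is a different endpoint.

First, take absolute counts of both populations in blood the day after each injection, gating neutrophils independently of Ly6G. Do the same on final ear digests with counting beads. Use the inflamed isotype group as your baseline.

Second, if depletion is complete and monocyte numbers convincingly match, fit the curves as planned.

Third, if monocytes are more numerous in either sample, run rat 1A8 against its own isotype, at 200 μg intraperitoneally with each application. It spares some neutrophils and can be neutralized, so require substantial ear depletion at your last time point, along with unchanged monocytes.

Conflicting curves or failed checks should send you to genetic neutropenia, with identical counting. If both antibodies shift recovery the same way, go ahead with the project.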